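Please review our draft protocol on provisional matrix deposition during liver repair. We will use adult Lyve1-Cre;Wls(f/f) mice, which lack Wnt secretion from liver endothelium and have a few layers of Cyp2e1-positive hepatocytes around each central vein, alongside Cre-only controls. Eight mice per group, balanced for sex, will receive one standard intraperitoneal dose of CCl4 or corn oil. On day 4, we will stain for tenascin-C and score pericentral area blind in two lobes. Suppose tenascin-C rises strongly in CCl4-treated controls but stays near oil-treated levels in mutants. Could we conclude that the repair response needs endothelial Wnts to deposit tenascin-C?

The inference requires that both genotypes have a comparable injury to repair. Oil groups establish baseline staining, Cre-only controls account for the driver, and sex balance and blind scoring in two lobes limit sampling and observer bias. None of these establishes that the same dose causes the same damage.

CCl4 must be converted to the trichloromethyl radical, chiefly by Cyp2e1 in pericentral hepatocytes. Cyp2e1 expression depends on β-catenin signalling maintained by endothelial Wnts, so the mutation acts upstream of the injury itself. The remaining Cyp2e1-positive layers argue against assuming complete resistance. However, the normal domain extends well out towards the midlobule, and a few positive layers do not establish a normal number of susceptible cells or a normal amount of enzyme per cell. The mutants could sustain much less necrosis.

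Tenascin-C is produced largely by stellate cells activated by that damage. A smaller lesion could therefore give almost baseline staining on day 4 even if the deposition machinery were intact. Examining necrosis in the same sections would not settle the matter, because dead tissue is being cleared by then, and a small lesion may already have resolved. Lyve1-Cre activity in lymphatics and some blood-derived cells is a further limit on attribution, but is secondary to whether repair was triggered at all.

The proposed result would therefore not establish a requirement for endothelial Wnts, because there is a substantial risk of mistaking reduced injury for defective repair. The protocol should add a cohort of both genotypes at about 36 to 48 hours to measure necrotic area and serum ALT. Comparable injury would support the proposed reading. If mutants are protected, the comparison needs an injury independent of Cyp2e1, such as a standardised focal thermal lesion.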